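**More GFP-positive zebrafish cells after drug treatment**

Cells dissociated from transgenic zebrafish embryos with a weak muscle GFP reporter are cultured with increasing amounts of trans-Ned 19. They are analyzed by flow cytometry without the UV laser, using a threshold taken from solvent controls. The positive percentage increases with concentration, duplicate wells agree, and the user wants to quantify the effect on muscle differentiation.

**Possible cause:** Trans-Ned 19 can register in the GFP channel even without UV light, lifting negative cells over the solvent threshold in a repeatable, dose-dependent way.

**Remedy:** Expose nontransgenic cells to each concentration, matching timing, washes and instrument settings. Set a threshold at the 99.5th percentile of each of these samples, and apply it only to transgenic cells given that concentration. Until then, regard a modest increase as unresolved. Evidence for this interference is limited, so let your controls decide: one threshold suffices if the treated nontransgenic cells do not shift.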